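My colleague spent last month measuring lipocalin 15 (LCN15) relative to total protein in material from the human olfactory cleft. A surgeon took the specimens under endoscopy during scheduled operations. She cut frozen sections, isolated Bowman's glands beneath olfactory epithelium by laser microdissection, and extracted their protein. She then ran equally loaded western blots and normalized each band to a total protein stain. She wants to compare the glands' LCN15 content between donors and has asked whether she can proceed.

Her approach suits the question, and she can proceed.

The origin of a cleft sample is in doubt when mucus is absorbed from the surface. Because olfactory mucosa is patchy and hard to reach, a sponge can be accurately placed and full of protein while probably containing mostly respiratory secretion. A small head-down saline lavage is the better default for that kind of collection.

Here, the glands were identified under the microscope and cut out before extraction. Both the LCN15 and the total protein come from the intended tissue, so there is no pool of respiratory mucus inflating the denominator. Lavage would add nothing to a measurement of what those glands contain.

She should finish with the ordinary checks for a quantitative blot. A dilution series will show whether the band and the protein stain are within their linear ranges, and a shared reference extract will link separate gels. She can then compare normalized signals between donors, take age into account, and report the result as relative LCN15 content of gland tissue.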